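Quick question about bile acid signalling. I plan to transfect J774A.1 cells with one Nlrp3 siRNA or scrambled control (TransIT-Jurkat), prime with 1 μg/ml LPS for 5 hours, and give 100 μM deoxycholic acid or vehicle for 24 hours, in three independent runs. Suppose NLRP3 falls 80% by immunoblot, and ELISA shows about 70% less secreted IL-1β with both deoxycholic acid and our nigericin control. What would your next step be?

Your IL-1β starts as a precursor induced by LPS, is cut by caspase-1, leaves the cell and is then captured in the ELISA. An off-target effect of the siRNA could reduce any of the cellular steps, and nigericin would not expose it, because that response uses the same precursor and machinery. To overturn your reading, though, this one sequence would have to remove most of the IL-1β output by accident, while deoxycholic acid bypassed the NLRP3 you had demonstrably depleted. That is possible but unlikely. An 80% loss of protein is already enough to explain a 70% loss of secretion, and the scrambled control covers the general effects of transfection.

At the release step, a bile acid could damage membranes and spill uncleaved precursor, which some ELISAs partly detect. However, 100 μM is far below the millimolar range where deoxycholate forms micelles. Some toxicity over 24 hours is plausible, but nonspecific leakage should largely survive NLRP3 knockdown, so it could contribute to the remaining 30% much more easily than explain the drop. Once outside, cytokine may be degraded or stick to plastic, but those losses should be similar with both siRNAs.

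I would take the result as good evidence that deoxycholic acid drives IL-1β secretion largely through NLRP3 in these primed cells. My next step would be to blot supernatants for mature IL-1β p17 and cleaved caspase-1, with pro-IL-1β in the matching lysates. Include an arm with roughly 1 μM MCC950, added after priming, to confirm the dependence independently of the siRNA sequence. I expect both interventions to reduce cleavage while leaving precursor production intact. You can then move upstream to ask whether potassium efflux, lysosomal damage or a bile acid receptor supplies the trigger.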